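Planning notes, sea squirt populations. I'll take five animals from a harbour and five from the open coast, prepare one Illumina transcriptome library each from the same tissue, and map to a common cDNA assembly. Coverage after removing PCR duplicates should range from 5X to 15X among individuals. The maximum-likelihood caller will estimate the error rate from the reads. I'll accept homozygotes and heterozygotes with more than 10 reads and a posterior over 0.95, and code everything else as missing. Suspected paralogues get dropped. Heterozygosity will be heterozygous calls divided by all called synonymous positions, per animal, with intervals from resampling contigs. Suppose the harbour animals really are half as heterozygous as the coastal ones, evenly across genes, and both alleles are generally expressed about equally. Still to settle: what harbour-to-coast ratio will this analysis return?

At a heterozygous site with both alleles expressed equally, each read is effectively a coin toss. The caller asks whether the split is better explained by two alleles or by one allele plus sequencing error. With only three or four reads, one allele is often missed, so a 5X animal could look less heterozygous than a 15X animal. That would distort the ratio if shallow sites were called and depth differed between populations.

Here, though, every accepted site has at least 11 reads, whatever the animal's average. At exactly 11, the chance of seeing only one allele is 2 in 2,048, or about 0.1%. The chance of seeing the rarer allele once or not at all is about 1.2%. Some 9:2 splits will also fail the posterior cutoff, so the loss of heterozygotes is roughly a few percent at the minimum depth, falling quickly above it. Even if all the shallow libraries came from one population, that would shift a ratio of 0.5 by only a few hundredths. False heterozygotes should be rare too, since they need repeated matching errors in independent reads, and suspected paralogues are removed.

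Sites that fail the filters leave both the numerator and the denominator. Transcript abundance is very uneven, so a 5X library will still have well-expressed genes above the threshold. It will simply contribute fewer positions and have a wider interval. The animals will be scored on somewhat different gene sets, but the harbour reduction is even across genes, so it will appear in whichever ones pass.

The analysis should return a harbour-to-coast ratio of about 0.5, with some scatter from sampling animals and contigs. The planned filters are adequate for this range of coverage, and the twofold difference can be read as biological.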